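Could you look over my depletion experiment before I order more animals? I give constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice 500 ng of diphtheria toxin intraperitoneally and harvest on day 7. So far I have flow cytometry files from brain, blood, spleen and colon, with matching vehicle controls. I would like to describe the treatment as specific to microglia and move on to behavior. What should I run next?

Counts like yours record what survived or regrew in the organs you happened to collect. Adult lung interstitial macrophages express both your drivers, and approximately tenfold less toxin removes them than reduces microglia, so expect your dose to kill them too.

Screen both genes across the body and add the matching tissues, especially lung. Compare 0, 50, 150 and 500 ng, including receptor-negative controls. Harvest alongside brain on days 1, 3 and 7, because lung numbers can rebound within a week. Count interstitial macrophages separately from alveolar macrophages before claiming specificity.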